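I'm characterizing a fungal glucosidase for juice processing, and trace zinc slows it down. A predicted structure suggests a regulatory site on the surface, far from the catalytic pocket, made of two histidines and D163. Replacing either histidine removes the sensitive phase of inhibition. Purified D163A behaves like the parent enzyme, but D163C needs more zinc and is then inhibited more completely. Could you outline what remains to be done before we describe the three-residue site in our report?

The main job is to find out whether D163 belongs there. Its alanine mutant gives you reason to doubt the prediction. Cysteine can form a zinc contact of its own, changing both the potency and the depth of inhibition even where aspartate never bound.

First, examine alternative loop conformations, list other water-accessible candidates near the histidines and replace each with alanine. Seek a zinc-bound structure in parallel.

Next, add D163E to probe length and D163K to probe charge, confirming that each is folded and active. A modest lysine shift would not establish contact either, because charge acts at a distance.

Then assay from submicromolar to millimolar zinc, with the parent enzyme and a histidine mutant as references. Compare a one-component curve with

relative rate = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2).

Report the sensitive fraction f and its IC50, K1. K2 describes the weak background phase.

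For now, call D163 unnecessary for inhibition and unconfirmed as a ligand. Some ligands are dispensable, and the limited, conflicting evidence may not transfer to your enzyme, so check the contact structurally.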